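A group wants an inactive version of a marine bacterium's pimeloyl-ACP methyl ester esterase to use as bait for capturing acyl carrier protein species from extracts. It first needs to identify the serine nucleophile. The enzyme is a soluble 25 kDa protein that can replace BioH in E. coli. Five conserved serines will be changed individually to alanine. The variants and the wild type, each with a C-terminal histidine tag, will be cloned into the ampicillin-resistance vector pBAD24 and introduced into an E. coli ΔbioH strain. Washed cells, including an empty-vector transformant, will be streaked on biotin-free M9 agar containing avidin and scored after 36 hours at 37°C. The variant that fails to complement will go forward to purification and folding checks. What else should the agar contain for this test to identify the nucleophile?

The obvious addition for pBAD24 is arabinose, but whether you want it depends on how little esterase activity a cell needs.

Assume that a cell requires about 1,000 biotin molecules per one-hour generation. That is 1,000/3,600, or roughly 0.3 reactions per second. If uninduced expression supplies ten enzymes, each turning over once per second, capacity is ten per second, about thirty times the demand. That margin survives a severalfold error, although not a marine enzyme that folds very poorly at 37°C.

Now assume that induction gives 100,000 copies. A nucleophile mutant retaining one hundred-thousandth of normal activity would supply 100,000 × 0.00001 = 1 reaction per second, enough to grow. With tenfold less residual activity it would fall short, so false complementation is a risk that this estimate cannot settle. Heavy expression could also inhibit growth and make an active variant look dead. Without induction, the same mutant would be far below the threshold.

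Low expression carries the opposite risk, because changing a structural serine could weaken the enzyme enough to prevent growth. That would show up as more than one failing variant, and your folding checks would help to separate them.

The carbon source matters too. Glucose represses the promoter and could remove the basal expression you need, whereas glycerol permits it. Biotin carryover is already addressed by washing, avidin and the empty-vector control.

I would use M9 with about 0.4% glycerol, ampicillin, the usual magnesium and calcium, and any nutrients your strain requires, with no arabinose. I expect the wild type and probably four variants to grow, while the nucleophile mutant and empty vector fail. I am moderately confident, since basal expression of this enzyme is unmeasured. As one precaution, streak a parallel plate containing 0.02% arabinose, to be read if the wild type or several variants fail without induction.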